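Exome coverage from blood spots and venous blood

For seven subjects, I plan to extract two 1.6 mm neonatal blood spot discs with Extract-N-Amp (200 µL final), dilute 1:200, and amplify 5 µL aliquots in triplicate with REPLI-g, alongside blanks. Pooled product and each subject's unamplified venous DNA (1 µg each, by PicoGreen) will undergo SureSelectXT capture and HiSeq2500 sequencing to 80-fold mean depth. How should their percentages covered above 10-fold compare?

REPLI-g copies DNA by random priming and strand displacement. It covers a genome fairly evenly when given nanograms of template, meaning hundreds of cells' worth or more. With only a few copies, some regions are absent, and those that happen to be primed early dominate the product.

Are two small discs enough? Each holds roughly 0.8 µL of blood. At roughly 15,000 nucleated cells per microlitre, the pair contains about 24,000 cells, or 150 ng of DNA, which is ample in itself. However, taking 5 µL of a 1:200 dilution of a 200 µL extract puts only 1/8,000 of that into each reaction. This is roughly 20 pg, or three cells' worth, with perfect recovery, and a crude extract of a dried spot may well deliver one cell's worth or less.

You would effectively be doing single-cell amplification on partly damaged DNA. Pooling triplicates will fill some gaps, but will still leave very uneven representation. PicoGreen will not warn you, because REPLI-g can make micrograms from almost no template, often even in blanks. Sequencing to an 80-fold mean will pile reads onto overamplified regions while others remain thin or missing.

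The venous samples should have roughly 95% or more of the target above 10-fold. Expect the blood spots to be clearly lower and much more variable between subjects, with allele dropout even at some well-covered sites. The size of the gap depends on recovery and cannot be predicted closely.

Switching to 3.2 mm discs gives only four times more template, so the main thing to change is the 200-fold dilution. Use undiluted or minimally diluted extract, cleaning and concentrating it if it inhibits the reaction, and confirm by human-specific qPCR that each reaction receives a few nanograms, ideally about 10 ng. Coverage should then approach that of venous DNA.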